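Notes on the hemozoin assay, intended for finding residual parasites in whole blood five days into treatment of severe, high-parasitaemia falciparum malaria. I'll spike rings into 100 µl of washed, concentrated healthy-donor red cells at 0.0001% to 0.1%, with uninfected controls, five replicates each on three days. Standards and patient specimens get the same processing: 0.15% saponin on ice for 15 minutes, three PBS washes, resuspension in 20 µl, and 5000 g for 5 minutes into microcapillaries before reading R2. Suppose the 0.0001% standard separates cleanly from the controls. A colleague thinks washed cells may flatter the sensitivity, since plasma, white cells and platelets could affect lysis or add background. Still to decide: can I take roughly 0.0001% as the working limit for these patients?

Your colleague's concern is probably minor as far as normal blood components go. Saponin lyses whole blood well given adequate volume, three washes remove plasma, and ordinary white cells and platelets contain little paramagnetic material.

However, your standards assume that all haemozoin belongs to living parasites, and these patients break that assumption. After severe, high-parasitaemia malaria, phagocytes carry ingested pigment, and laden monocytes commonly still circulate at day five. Dead parasites may add more. The crystals survive saponin and pellet with the cell remnants, so your processing concentrates them too.

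That background could easily dominate. As a rough estimate, 0.0001% is five rings per microlitre, each with very little pigment. If just 1% of 500 monocytes per microlitre were pigmented, you would have five cells each holding one or more schizonts' worth, many times the signal at your limit.

So no, 0.0001% is only an analytical limit in clean cells. Patients who have cleared their parasites will probably often read positive, and spiking healthy whole blood won't reveal this. Try leukocyte depletion before lysis, check ring recovery, and set the cutoff using day-five specimens from comparable patients shown to be clear by microscopy and a sensitive RNA assay. Spike those specimens to establish the working limit.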